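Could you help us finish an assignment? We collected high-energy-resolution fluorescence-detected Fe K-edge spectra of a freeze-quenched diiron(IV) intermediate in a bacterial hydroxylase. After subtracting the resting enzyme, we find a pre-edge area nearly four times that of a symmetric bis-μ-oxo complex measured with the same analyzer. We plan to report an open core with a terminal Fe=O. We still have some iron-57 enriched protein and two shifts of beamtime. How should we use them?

Measure the Fe–Fe distance by EXAFS and collect a Mössbauer spectrum before naming the core. Sharper detection does not change the source of pre-edge intensity, which is 3d–4p mixing. Short, uneven bridging bonds promote it just as a terminal oxo does, so a distorted closed core can be roughly four times as intense as a symmetric one. That estimate rests on limited computation, so check it for your site.

1. Build symmetric closed, distorted closed, and open QM/MM models, varying terminal protonation and hydrogen bonding.
2. Compare their Fe–Fe distances with EXAFS. Expect about 2.8–3.0 Å if closed and 3.2 Å or more if open.
3. Simulate each Mössbauer spectrum with both calculated isomer shifts and your measured quadrupole splitting. One narrow doublet argues against the distorted closed core, while two doublets leave either topology possible.
4. Check calculated pre-edge shape, energy, and area, calibrated against standards recorded in your detection mode.

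Report an open core if a long distance and similar irons accompany the intensity. Until then, claim only that at least one iron is strongly distorted from centrosymmetry.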